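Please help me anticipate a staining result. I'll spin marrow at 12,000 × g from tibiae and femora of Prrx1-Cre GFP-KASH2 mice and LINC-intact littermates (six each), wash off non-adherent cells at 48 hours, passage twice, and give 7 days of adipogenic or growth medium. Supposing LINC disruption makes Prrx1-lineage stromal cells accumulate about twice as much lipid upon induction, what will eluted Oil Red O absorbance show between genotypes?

A stromal cell in the mutant marrow begins with GFP-KASH2 displacing its nesprins from the nuclear envelope. It is then spun out of the bone, pelleted and resuspended. Weakened nuclear anchorage might make this more damaging, leaving cells that escaped recombination to take over. However, such spins normally last only seconds, and the nucleus keeps its lamina and chromatin, which provide most of its mechanical strength. Prrx1-Cre also recombines in most limb stromal progenitors, so erasing the effect would require very strong selective loss. That is unlikely, and GFP at the nuclear rim offers an easy check before induction.

Over the next 48 hours the cell attaches, using integrins that it still has. It then divides through two passages, keeping the recombined transgene, so it should still be LINC-disrupted when induced. Its neighbours include adherent macrophages, which commonly persist in early mouse marrow cultures and lie outside the Prrx1 lineage. They take up some dye and occupy space, but store much less lipid than differentiating adipocytes. They should add background in both genotypes and compress the ratio, erasing it only if differentiation is very poor.

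During seven days of induction, the cell accumulates small lipid droplets and should generally remain attached. Oil Red O partitions into those droplets, and the eluate reports total neutral lipid per well, plus background. With comparable cell numbers, more lipid per cell therefore gives more absorbance.

Induced GFP-KASH2 cultures should read higher than induced littermate cultures, approaching twofold after background subtraction and somewhat less in raw values. As a rough illustration, a background of 0.1 added to lipid signals of 0.3 and 0.6 gives 0.4 and 0.7. Growth-medium wells should be low and similar in both genotypes. Reading near 500–520 nm, subtracting those wells and normalising to cell number should give the closest estimate of the true difference.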